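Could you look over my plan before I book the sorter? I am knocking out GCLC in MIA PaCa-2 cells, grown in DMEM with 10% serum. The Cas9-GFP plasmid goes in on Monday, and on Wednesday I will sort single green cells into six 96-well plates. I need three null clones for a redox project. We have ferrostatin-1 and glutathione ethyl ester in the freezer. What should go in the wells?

Use 3 mM freshly dissolved reduced glutathione plus 100 µM β-mercaptoethanol, from sorting through routine culture. GCLC-null pancreatic cancer cells die largely by apoptosis, so ferrostatin-1, although untested here, is unlikely to save them. You cannot assume the ethyl ester will refill their glutathione either. Include both ingredients, because glutathione alone carries cells through about four days but yields almost no colonies. Results differ between labs, so once you have a clone, check this medium against any alternative by counting colonies at days 10 and 17.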